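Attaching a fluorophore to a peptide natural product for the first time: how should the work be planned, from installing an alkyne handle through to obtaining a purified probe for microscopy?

Start by choosing a position that tolerates modification, using any structure-activity data or bound structure, because the main risk is a probe that no longer behaves like its parent. For a dispensable amine, use 1.2 to 2 equivalents of an alkyne NHS ester in DMF with DIPEA. A lone acid can be coupled to propargylamine. If you make the peptide synthetically, incorporating propargylglycine gives better site control. Purify, confirm the site by MS/MS, and check activity before continuing.

Choose a single-isomer dye azide to suit the experiment. Alexa Fluor 488 or 647 works for surface targets and fixed cells, while TAMRA or silicon rhodamine is better for getting inside live cells.

Pilot the click on 50 to 100 µg, then scale to about 1 mg. Use 1 mM peptide, 1.2 equivalents of dye, 1 mM copper sulfate premixed with 5 mM THPTA, and 10 mM fresh ascorbate added last, in degassed buffer/DMSO near pH 7. Keep it capped and dark, and check by LC-MS after an hour.

Metal-binding peptides such as caspofungin may trap copper even with their amines Boc-protected, so include a ligand from the start (2,2′-bipyridine with copper(I) iodide is an option in DMF). This doesn't always happen, so if the pilot stalls, check whether your peptide inhibits a simple alkyne's click before adding more copper and ligand.

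Quench with EDTA and purify by C18 HPLC, watching 214 nm and the dye wavelength. Confirm the mass, quantify by dye absorbance, and freeze aliquots.

Finally, retest activity and image at around 0.1 to 1 µM, with dye-only and excess-parent competition controls. If the dye spoils activity, treat cells with the alkyne version and click after fixation.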